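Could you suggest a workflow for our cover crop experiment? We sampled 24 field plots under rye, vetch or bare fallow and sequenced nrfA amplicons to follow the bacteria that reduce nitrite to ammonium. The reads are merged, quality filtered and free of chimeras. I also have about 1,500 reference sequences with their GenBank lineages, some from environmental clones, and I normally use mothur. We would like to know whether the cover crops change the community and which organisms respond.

The most important job is to relabel your references before classifying anything. The nrfA gene has at least eighteen clades. One clade can span several phyla, and one taxon can occur in several clades. With GenBank lineages alone, a naive Bayesian classifier splits its bootstrap votes among unrelated taxa, leaving many OTUs named only as Bacteria.

1. Assign each reference to a published clade, placing unlabeled sequences on a protein tree with known members. Treat every gene copy separately, never infer its clade from the organism's name, and mark doubtful placements as unassigned.
2. Keep environmental clones that fall within clades, because they may be your OTUs' closest relatives. Pad their missing ranks.
3. Prefix every rank with the clade: `CladeX_Bacteria;CladeX_Phylum;CladeX_Class;CladeX_Order;CladeX_Family;CladeX_Genus;`. Votes can now accumulate for a clade even when the phylum is uncertain.
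4. Cluster your reads with OptiClust, starting at 97% similarity. Abundance-based greedy clustering can absorb distinct sequences into large OTUs, coarsening names and hiding treatment differences.
5. Run classify.seqs on the OTU representatives. A cutoff of 50 is a permissive starting point, and it refers to bootstrap support rather than sequence identity.
6. Classify against the same references without prefixes, and compare the fractions assigned at each rank. Evidence for the gain is limited, and more names need not mean correct names, so use held-out references to measure errors and settle the cutoff.
7. Test the cover crop effect by PERMANOVA, repeating rarefaction about ten times to see whether the conclusion holds. Use the full OTU table, since differences may lie outside the most abundant OTUs.
8. Identify the differentially abundant OTUs, and report each by its clade and deepest supported taxon. Confirm the important ones on the protein tree.

Some responders will have only a clade name, but that still tells you which gene lineage changed.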